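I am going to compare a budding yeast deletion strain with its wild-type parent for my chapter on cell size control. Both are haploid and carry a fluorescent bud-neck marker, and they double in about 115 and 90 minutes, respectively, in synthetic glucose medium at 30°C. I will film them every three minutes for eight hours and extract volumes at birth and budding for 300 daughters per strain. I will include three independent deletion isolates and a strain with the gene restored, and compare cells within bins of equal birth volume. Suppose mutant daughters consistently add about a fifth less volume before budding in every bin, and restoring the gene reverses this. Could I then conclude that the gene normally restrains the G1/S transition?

Volume at budding minus volume at birth tells me how much a daughter grew during G1. A gene that restrains the G1/S transition should make cells wait, so the proposed conclusion treats less added volume as evidence of earlier commitment. But added volume depends on both the time spent and the rate of growth.

Some alternatives are already covered. Smaller newborns normally spend longer in G1, but matching birth volumes removes that difference. A stray mutation is unlikely to appear in three isolates and be reversed by restoring the gene. Random segmentation error should average down well across 300 daughters.

The doubling times are harder to set aside. If volume grows roughly exponentially, the mutant's growth rate is 90 divided by 115, or 78% of the parent's. Suppose daughters of both strains are born at 30 femtolitres and bud exactly 30 minutes later. The wild type grows by 26%, adding 7.8 femtolitres, while the mutant grows by about 20%, adding 5.9. That is about 24% less volume with no change in timing, very close to the proposed effect. A similar shortfall would appear in every bin, and restoring the gene would reverse it simply by restoring growth.

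Population doubling time need not reflect growth during G1 specifically, since the mutant might lose its time after budding. So I cannot be certain slow growth is the explanation, but the two volumes alone cannot separate it from an earlier transition.

No, that result would not justify the conclusion, and I am confident the risk of mistaking slow growth for lost restraint is substantial. Use the same films to compare birth-to-budding times within each birth-volume bin, and measure G1 growth rates in those cells. Three-minute frames should be adequate with this many daughters. If mutants bud sooner and add less than their slower growth predicts, a restraining role gains support. If they take just as long or longer, reduced growth is sufficient to explain the finding.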